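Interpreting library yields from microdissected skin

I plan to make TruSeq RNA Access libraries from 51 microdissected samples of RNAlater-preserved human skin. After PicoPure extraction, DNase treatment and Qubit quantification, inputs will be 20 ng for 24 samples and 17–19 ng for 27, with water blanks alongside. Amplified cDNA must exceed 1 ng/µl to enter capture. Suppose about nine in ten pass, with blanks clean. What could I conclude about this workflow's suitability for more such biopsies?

Let's follow an RNA molecule out of the biopsy. RNAlater soaks in and suppresses the nucleases around it. Its vulnerable period comes during sectioning and microdissection, when moisture can revive those enzymes, until extraction buffer shuts them down. It may therefore reach the Qubit somewhat broken. But this kit uses random priming and exon capture, so our molecule needs neither its full length nor its poly(A) tail. Damage would have to leave mostly very short fragments to defeat it, and a 90% pass rate argues against that being common.

Next we might worry that 17–19 ng is too little. That is only 5–15% below 20 ng, a shortfall worth less than a quarter of an ideal PCR doubling. The kit's guidance is also about 10 ng for good-quality RNA, with 20 ng or more intended for degraded, fixed material. Our molecule meets essentially the same reactions at either input, so only a library already near the cutoff would be tipped below it. We can see whether the roughly five failures cluster in the lower-input group, but there is little reason to expect that.

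Finally, could we be measuring something other than skin cDNA? DNase treatment makes genomic DNA an unlikely source, and clean blanks argue against reagent contamination or adapter products supplying the yield on their own.

We can reasonably conclude that the workflow is suitable for producing capture-eligible libraries from similarly preserved and dissected biopsies at 17–20 ng. About 46 passes out of 51 suggests a future success rate near 90%, with a rough 95% interval of 80–96%. We would carry on without raising the input, allow 10–20% spare samples or repeat preparations, and judge complexity and coverage when the captured libraries are sequenced.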